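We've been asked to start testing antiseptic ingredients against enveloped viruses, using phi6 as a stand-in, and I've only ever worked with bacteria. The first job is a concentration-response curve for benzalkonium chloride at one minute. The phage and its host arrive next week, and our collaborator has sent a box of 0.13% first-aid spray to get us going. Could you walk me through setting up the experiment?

I'd run a quantitative suspension test with a plaque assay readout, and order plain benzalkonium chloride now. The spray may contain alcohol, lidocaine, surfactants or preservatives, and other ingredients can suppress a quat as well as add activity, so it could make benzalkonium look much weaker or stronger than it is. Keep it for practice and as a separate finished-product comparison.

Spend the first week getting reproducible titers, then run the curve.

- Grow the Pseudomonas syringae host in tryptic soy broth or LB at about 25 °C, since 37 °C is too warm.
- For plaques, mix 100 µL of diluted phage with 100 to 200 µL of overnight host in 3 to 4 mL of 0.6% agar at 45 °C. Pour onto a plate immediately, because phi6 is heat sensitive, and count after 18 to 24 hours at 25 °C.
- Make stock by soaking nearly cleared plates in SM buffer, spinning and filtering at 0.22 µm. Aim for at least 10⁹ PFU/mL, refrigerate it, and freeze glycerol backups.
- Start with about eight threefold dilutions from 0.13% final concentration, then use twofold steps where activity changes.
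- Mix 100 µL of phage with 900 µL of test solution, keeping temperature and organic load constant. At 60 seconds, transfer 100 µL into 900 µL of neutralizer, dilute tenfold in series and plate.

Validate neutralization first, because the lecithin and polysorbate mixtures used for quats, such as Dey-Engley broth, can themselves affect an enveloped phage. Compare recovery in buffer, neutralizer alone and your highest concentration already neutralized, looking for agreement within about twofold and healthy lawns. If that fails, try immediate hundredfold dilution into weaker neutralizer, or a gel filtration spin column.

Run on three separate days with a diluent control and a host-only plate. Plot log reduction against log concentration, showing plaque-free samples as beyond the detection limit. Spotting 10 µL dilutions on one lawn saves many plates during range finding.

If the spray is weaker at the same concentration, check its label for anions such as benzoate, which may tie up the quat. That depends on the formula, so add each suspect to plain benzalkonium at matched pH, using a dose that leaves countable plaques.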